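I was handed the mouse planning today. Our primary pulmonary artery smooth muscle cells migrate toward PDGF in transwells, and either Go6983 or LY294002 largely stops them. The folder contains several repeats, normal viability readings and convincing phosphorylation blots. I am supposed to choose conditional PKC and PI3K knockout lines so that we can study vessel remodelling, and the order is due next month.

Breeding could take a year, and each line would rest on one compound. What do those compounds have in common? Both reportedly affect L-type calcium channels, which smooth muscle can retain in culture. One channel effect could explain the entire folder. The blots tell me the kinases were inhibited, but they cannot tell me why migration stopped, and neither can repeats or viability.

I'll check that our cultures have functional channels, since otherwise that explanation falls away. Either way, I need chemically distinct inhibitors: a PKC pseudosubstrate and wortmannin, capped at 1 µM. I'll top up the wortmannin and verify that both pathways stay suppressed until the endpoint.

Alongside those, I'll titrate nifedipine and diltiazem with and without PDGF. I'll also try PMA alone, remembering that it asks about sufficiency and skips atypical isoforms.

If a second inhibitor also stops migration, that kinase goes forward to isoform selection. If cells migrate despite confirmed inhibition, I'll hold that order. I won't switch to channel knockout mice on blocker data alone, either. I'd first want knockdown results and evidence that our original drugs reduce calcium entry.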